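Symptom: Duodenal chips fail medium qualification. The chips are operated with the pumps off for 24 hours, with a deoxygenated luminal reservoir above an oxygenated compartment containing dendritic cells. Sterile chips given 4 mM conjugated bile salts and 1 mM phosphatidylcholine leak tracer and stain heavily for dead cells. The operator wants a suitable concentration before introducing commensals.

Remedy: Qualify the medium with the commensals already present. Under static hypoxia, bile and bacteria can each destroy epithelium that survives both together, so sterile failure does not rule out this dose. Test 0, 2, 4 and 8 mM at the same lipid ratio, with and without inoculum. Keep the dose nearest 4 mM whose inoculated chips match untreated hypoxic chips, within replicate variation, for viability, permeability and cytokines. Single-addition chips may fail. Diluting blindly risks overgrowth. Evidence is limited, so recheck for new donors, new communities or running pumps.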